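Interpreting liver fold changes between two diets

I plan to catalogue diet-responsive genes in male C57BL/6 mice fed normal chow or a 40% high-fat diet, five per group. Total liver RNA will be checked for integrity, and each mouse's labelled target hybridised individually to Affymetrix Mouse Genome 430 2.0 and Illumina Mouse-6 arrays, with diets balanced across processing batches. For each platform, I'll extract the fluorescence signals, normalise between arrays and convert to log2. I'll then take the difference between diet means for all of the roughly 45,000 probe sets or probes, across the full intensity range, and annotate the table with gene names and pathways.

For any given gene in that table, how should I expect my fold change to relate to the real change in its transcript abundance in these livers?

I start with what the scanner measures, which is fluorescence from the intended target plus nonspecific hybridisation and optical background. A transcript absent from these livers would still give a positive signal, similar on both diets, and so a fold change near one. The steps described never remove that floor, since normalising between arrays only aligns their distributions.

How much does that matter? With an illustrative background of 100 units, a true fourfold rise from 20 to 80 reads as 180/120, or 1.5-fold. From 100 to 400 it reads as 2.5-fold, and from 2,000 to 8,000 as about 3.9-fold. Background only needs to rival the specific signal to matter, and a large share of 45,000 probes will be near it, because many genes are weakly expressed or silent in liver.

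I also wonder about saturation. It can flatten changes in very abundant transcripts such as albumin, but should affect far fewer genes. Agreement between platforms would not exclude either distortion, because both compress in the same direction.

So I would expect your fold changes generally to understate the real ones, by an amount that depends on intensity. Well-expressed, unsaturated genes should come fairly close, weak ones will be pulled strongly towards no change, and undetected ones will give mostly noise. No single correction factor will fix the table. I would apply model-based background correction, report intensity and detection status beside each ratio, retain genes detected on either diet, and use qPCR where the magnitude matters.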